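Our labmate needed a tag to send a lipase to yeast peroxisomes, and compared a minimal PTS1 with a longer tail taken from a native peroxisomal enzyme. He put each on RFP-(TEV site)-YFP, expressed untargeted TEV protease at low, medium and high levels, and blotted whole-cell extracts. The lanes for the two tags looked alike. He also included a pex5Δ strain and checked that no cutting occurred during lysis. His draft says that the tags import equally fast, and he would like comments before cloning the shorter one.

Reading the uncut band as the imported share is customary, but it assumes that the protease cannot reach imported reporter. Peroxisomes accept folded proteins and their bound partners, so TEV probably enters with its substrate and cleaves there. That route is unconfirmed, but neither of his controls excludes it, and matching lanes can hide something like a tenfold difference in import before cleavage.

He should instead ask where the RFP went. Early cleavage abandons it in the cytosol, whereas late cleavage leaves it enclosed.

With reporter expression equal, he should take confocal images across his protease series, checking that YFP stays punctate and that RFP is punctate without protease. At a shared level with both red pools measurable, he should mask peroxisomes by YFP and compute B, the background-subtracted ratio of peroxisomal to cytosolic mean RFP. Then f = Bv/(Bv + 1 − v) approximates the fraction imported first, where v, the peroxisomal share of cell volume, is about 0.0085.

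He should choose the higher f and confirm that tag on the lipase. Until then, the draft should call relative speed unresolved.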